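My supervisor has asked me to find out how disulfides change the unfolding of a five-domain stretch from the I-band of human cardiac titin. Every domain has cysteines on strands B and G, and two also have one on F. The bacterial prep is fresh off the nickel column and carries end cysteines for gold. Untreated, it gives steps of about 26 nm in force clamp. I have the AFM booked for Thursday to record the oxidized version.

Thursday is feasible provided I use copper. These thiols are tucked inside the fold, and leaving them in peroxide alone from now until then would probably give me mostly reduced protein again.

On Tuesday I'll exchange into buffer lacking chelators and reductants, bring it to 1 mM CuCl₂ plus 0.3% peroxide, and leave tubes overnight at both 4 °C and room temperature. Few constructs have been tried, so I can't predict which mine will prefer.

On Wednesday each tube gets 20 mM TCEP, on ice, for 30–60 minutes. That restores the exposed anchors without reaching well-buried disulfides. The sizing column follows, in 10 mM HEPES pH 7.2, 150 mM NaCl and 1 mM EDTA, and I'll look for aggregation and unexpected mass gains.

At 100–170 pN, I expect 6 nm for B–G and 10 nm for B–F. Conversion is their combined count divided by all unfolding steps, leaving out delayed 4 or 17 nm rearrangements. I must pull long and hard enough to open the reduced domains, which may be stronger, or I'll flatter the yield.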